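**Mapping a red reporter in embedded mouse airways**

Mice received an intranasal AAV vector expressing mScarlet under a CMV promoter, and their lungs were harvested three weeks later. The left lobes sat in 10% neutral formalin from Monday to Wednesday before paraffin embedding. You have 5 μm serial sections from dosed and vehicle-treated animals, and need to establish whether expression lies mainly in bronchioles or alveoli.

**Likely misstep:** The customary route is antigen retrieval and an anti-RFP antibody, which assumes that embedding has destroyed all fluorescence. Highly expressed mScarlet, like TagGFP2, can remain visible after this treatment. Staining costs two days, and the retrieval heat may remove a signal you could have seen within an hour.

**Remedy:** Set adjacent slides aside. Heat one dosed and one vehicle slide to about 60°C, stopping once the wax melts. Give them two 3-minute xylene baths, then 3 minutes apiece in 95% ethanol, 75% ethanol and distilled water. Apply aqueous DAPI antifade, focus on nuclei and promptly capture the red channel just below saturation. Reuse those settings for the vehicle slide. Real signal fits cell boundaries and clearly outshines the equivalent control structure, whereas autofluorescence often appears in green too.

**If doubt remains:** Stain a reserved slide when the image is blank or equivocal, or when dim alveolar cells could change your conclusion. Success is inconsistent between labs, and a strong promoter is no guarantee. Confirm your own processing with paired stained and unstained sections of a known expressing lung.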